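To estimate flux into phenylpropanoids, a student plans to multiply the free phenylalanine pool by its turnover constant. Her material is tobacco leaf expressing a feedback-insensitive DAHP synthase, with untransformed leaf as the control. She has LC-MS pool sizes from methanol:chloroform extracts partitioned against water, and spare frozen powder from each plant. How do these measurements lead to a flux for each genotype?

Flux is J = kP, where k is turnover and P is true phenylalanine. Extraction delivers P + fA, because a fraction f of the arogenate pool, A, becomes phenylalanine. Even with k correct, flux is therefore overstated by kfA. Water makes f about one half, and deregulated DAHP synthase can make A enormous.

Shrink f to 0.05 or less by partitioning fresh extracts with pH 10 buffer and resuspending in 80% methanol containing 1 mM NaOH. Resolve the compounds by HILIC, since arogenate also generates phenylalanine ions in the spectrometer. Measure both P and k this way.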